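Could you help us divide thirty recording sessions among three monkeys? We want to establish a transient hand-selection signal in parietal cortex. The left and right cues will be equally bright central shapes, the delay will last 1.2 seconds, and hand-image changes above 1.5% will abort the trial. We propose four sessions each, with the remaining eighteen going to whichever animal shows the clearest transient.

Cue brightness and position would be most people's concern, but yours are matched. I am more concerned about choosing the strongest responder when behaviour is only held within bounds. If something inside those bounds adds to the effect, picking the largest effect favours the most contaminated subject. Your clearest transient might belong to a monkey that faintly shifts the instructed hand, and you would spend eighteen sessions replicating its habit.

Such movements can survive a 1.5% criterion, and may account for post-cue tuning, though that is unproven. Schedule a pause after the first twelve sessions. From continuous traces of both hands, zeroed before the cue, try predicting the instruction in each monkey's accepted trials. Use cross-validated linear discriminant analysis over cue and delay, with shuffled labels as the benchmark. Divide the remaining sessions among animals whose motion stays at chance, repeat the test as trials accumulate, and find out whether they have the transient at all.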